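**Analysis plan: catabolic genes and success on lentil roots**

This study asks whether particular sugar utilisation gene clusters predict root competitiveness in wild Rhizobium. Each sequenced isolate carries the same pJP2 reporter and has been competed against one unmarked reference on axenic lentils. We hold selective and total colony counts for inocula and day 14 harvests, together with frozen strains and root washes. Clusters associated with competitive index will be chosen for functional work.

**Retention will be established before any association is tested.** Plasmids with RK2 par genes are unstable in some wild isolates, provisionally about a quarter. Since selective counts omit plasmid-free cells, a cluster common in unstable lineages could falsely appear to reduce competitiveness. More replication would not remove this bias.

Every marked isolate will be grown alone on lentils for 14 days without antibiotic. We will plate nonselectively, patch at least 100 colonies onto antibiotic and record the resistant fraction as r.

**Counts will then be corrected.** Isolates with r near 1 need no adjustment. For the rest, sensitive colonies from mixed root washes will be assigned by strain-specific PCR. Where that fails, resistant counts will be divided by r before subtraction from totals and flagged as approximate. Badly affected isolates will be retested with a chromosomal marker validated against the parent.

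**Associations will use corrected indices.** The response will be the logarithm of [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the corrected harvest and inoculum shares. Clusters associated only with uncorrected indices will not be taken forward.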